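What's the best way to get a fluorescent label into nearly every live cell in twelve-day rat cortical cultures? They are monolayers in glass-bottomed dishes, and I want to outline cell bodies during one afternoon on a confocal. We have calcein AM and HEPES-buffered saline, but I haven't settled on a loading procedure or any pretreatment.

Best answer: With a label applied from outside to mature cells, consider whether a covering could hide some of them. In fish retinas, for instance, leftover eye jelly leaves underlying cells too faint to count. Your neurons do have a hyaluronan-rich coat, which probably explains why lentiviral vectors label more of them when hyaluronidase is included.

That sieving requires something too large for the pores, however. A lentiviral particle is about 100 nm across. Calcein AM is a molecule of roughly one kilodalton, and diffuses readily through the thin matrix of a monolayer.

Load it the ordinary way, with no enzyme: 1–2 µM in your saline for 20–30 minutes at 37°C, then rinse and image.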